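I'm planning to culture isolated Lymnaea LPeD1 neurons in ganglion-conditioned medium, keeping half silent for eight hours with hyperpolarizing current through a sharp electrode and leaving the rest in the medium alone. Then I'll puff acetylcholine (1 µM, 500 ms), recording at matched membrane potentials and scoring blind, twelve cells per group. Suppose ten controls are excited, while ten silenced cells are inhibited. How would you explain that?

I picture a freshly isolated LPeD1 settling into conditioned medium. Over several hours it senses trophic factors, begins firing and admits calcium, which can drive expression of excitatory acetylcholine receptors. Its silenced neighbour receives the same factors but misses the spikes and associated calcium entry.

That neighbour also spends eight hours impaled, so I wonder whether it is simply injured. Injury would have to remove excitation selectively in ten of twelve cells while sparing inhibition. I would expect a leaky, failing neuron to respond weakly to everything, whereas a clear inhibitory response requires working receptors and ion gradients. These large neurons tolerate sharp electrodes well, so damage seems unlikely if input resistance and evoked spikes remain normal. A few impaled cells allowed to fire would check this.

I also consider what happens when the current stops. Prolonged hyperpolarization could have lowered internal chloride, strengthening inhibition even at matched voltages. But that should fade after release, and would not readily conceal a strong cationic response, particularly near the chloride reversal potential. Any leakage from a KCl electrode would push the other way.

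I would therefore explain the result as activity-dependent acquisition of excitatory acetylcholine responses. Conditioned medium promotes functional cationic nicotinic receptors in cells free to fire, while silenced cells retain their default inhibitory, probably chloride-mediated, response. Calcium signalling is the likely link, although this experiment does not separate spikes from subthreshold depolarization, or receptor synthesis from delivery to the membrane.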